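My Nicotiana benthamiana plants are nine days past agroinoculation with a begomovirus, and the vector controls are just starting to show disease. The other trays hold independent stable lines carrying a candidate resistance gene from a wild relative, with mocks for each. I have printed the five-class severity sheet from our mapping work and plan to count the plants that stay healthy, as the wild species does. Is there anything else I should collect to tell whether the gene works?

Reprint the sheet with a column for each symptom. Counting healthy plants could give you zero even if the gene cuts virus tenfold, because a single gene may prevent yellowing, for instance, while leaves curl as usual. That behavior is not established across hosts, so find out which column responds in yours.

Code the pots today. Tomorrow, and around days 14 and 28, record chlorosis, curling and anything else prominent against the matching mocks. Enter 1 if absent, 2 if faint, 3 if clear on at least two leaves, 4 if widespread and 5 if severe throughout. Leave out any overall score.

Collect young leaves at day 14 for viral qPCR, and divide the vector controls' load by each line's load. Test every symptom against those same controls, using Mann–Whitney tests adjusted for multiple comparisons.

The gene works if independent lines show less virus and at least one milder symptom, and do so again with that symptom chosen beforehand. They can look much worse than the wild species. Confirm without Agrobacterium to exclude blocked delivery.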